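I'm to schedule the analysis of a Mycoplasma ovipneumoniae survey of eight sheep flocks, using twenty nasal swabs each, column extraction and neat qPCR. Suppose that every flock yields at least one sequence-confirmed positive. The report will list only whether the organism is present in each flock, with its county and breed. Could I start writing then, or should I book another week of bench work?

These are crude samples entering a sensitive reaction, where substances extracted with the target can smother it. Sheep nasal extracts can do this so strongly that a 1:10 dilution finds several times more positives, and nasopharyngeal swabs do better still.

To mislead me, though, a lost positive would have to change something I report. Inhibition hides infected animals; it can't manufacture a confirmed sequence. With one such animal in every flock, all eight entries read "present", however many others were missed.

In that event I'll book no dilutions or resampling. I'll check the confirmed samples against their flock labels, fill in the table and start writing.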